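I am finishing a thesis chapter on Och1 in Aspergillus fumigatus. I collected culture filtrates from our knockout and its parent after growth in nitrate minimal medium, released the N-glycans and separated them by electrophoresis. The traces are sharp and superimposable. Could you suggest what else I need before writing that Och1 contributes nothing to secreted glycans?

That sentence would mistake an idle pathway for a useless enzyme. Even wild-type A. fumigatus lacks detectable Och1-dependent glycans in minimal medium. Repeat with Sabouraud broth alongside it, for three days at 37 °C, using one broth batch and an uninoculated control. Include a constitutively complemented strain. Look, especially beyond Man9, for parental peaks missing from knockout and control but restored by complementation. Strain backgrounds may differ, so if only the constitutive strain gains peaks, conclude that the enzyme works and try further media.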